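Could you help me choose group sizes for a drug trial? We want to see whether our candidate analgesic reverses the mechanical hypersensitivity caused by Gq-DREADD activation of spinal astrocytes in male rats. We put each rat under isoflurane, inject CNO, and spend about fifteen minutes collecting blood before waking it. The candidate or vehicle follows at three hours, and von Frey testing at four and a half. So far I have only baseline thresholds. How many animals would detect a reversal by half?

Lowered thresholds in this model appear to arise when astrocyte activation coincides with touch and movement during its first minutes. Without that input, nociceptive synapses weaken instead. Your anesthetic covers this period, so you may have no hypersensitivity to reverse, however many rats you use.

Collect blood on an earlier day. Give CNO intraperitoneally to awake, habituated rats and release them to move immediately. Evidence is limited, so pilot this alongside control-vector rats and confirm the threshold drop. Then size the trial to detect half that drop, using the pilot's variability.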